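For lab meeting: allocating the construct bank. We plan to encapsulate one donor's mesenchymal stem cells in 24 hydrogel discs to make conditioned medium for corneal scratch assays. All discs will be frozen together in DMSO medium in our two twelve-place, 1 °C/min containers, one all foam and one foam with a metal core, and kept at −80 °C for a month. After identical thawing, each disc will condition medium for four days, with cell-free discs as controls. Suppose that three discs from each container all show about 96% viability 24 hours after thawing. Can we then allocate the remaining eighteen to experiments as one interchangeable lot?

I have one donor, one freezing medium, one storage period and one thawing procedure, so the container is the only obvious systematic difference among these discs. Both containers are rated at 1 °C/min, which makes a gross mismatch unlikely. But that rating is an approximate rate for a specified load. A metal core changes heat capacity and conduction, so the two could remove latent heat differently after ice forms, and I can't assume identical thermal histories inside the gels.

Does 96% viability close that gap? Three discs per container, all agreeing, argue well against a large difference in killing. Measuring at 24 hours also captures much of the delayed death that an immediate stain would miss. Dead cells could have disappeared from the denominator, although encapsulation should limit that loss.

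What I need to be interchangeable, though, is four days of secretion. Cells can survive freezing with intact membranes and still differ in metabolism, stress signaling and growth factor output. Ice can also change the gel's pore structure, affecting both the cells' surroundings and protein release. Viability measures none of this. The cell-free discs control for leached material and residual DMSO, but cannot reveal altered secretion.

I don't know that the containers produce a functional difference, and it may well be small. Still, if I pool the discs and happen to draw one experimental arm mostly from one container, any such difference becomes an apparent treatment effect on scratch closure, and without labels I could never detect it. Demonstrating equivalent secretion first would consume much of the bank, whereas balancing the nine remaining discs from each container costs no material.

The viability result leaves that confounding risk open, so I would use all eighteen as two blocks of nine. I'll randomize within each container so that every comparison is balanced across both, and keep each disc's conditioned medium separate and labeled so that container can enter the analysis.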